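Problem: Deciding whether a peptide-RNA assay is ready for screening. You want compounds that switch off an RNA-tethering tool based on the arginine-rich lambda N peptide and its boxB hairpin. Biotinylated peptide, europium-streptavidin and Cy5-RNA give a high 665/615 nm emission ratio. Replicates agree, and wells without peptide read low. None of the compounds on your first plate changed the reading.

Most people would raise the compound concentration or screen more plates. Neither helps if the signal cannot be displaced. With a basic peptide and RNA, streptavidin detection can produce bright, largely nonspecific signal, which no-peptide wells do not expose.

First add excess unlabeled wild-type peptide or hairpin. Either should lower the ratio substantially, while unlabeled binding mutants should not. Then substitute a labeled hairpin with a disrupted recognition loop and, separately, a tagged peptide with its key arginines replaced. Both should read near background, although mutant RNA may retain some signal.

If these checks fail, switch to N-terminally FLAG-tagged peptide, europium anti-FLAG and a short 5′-Cy5 hairpin. Start near 50 nM of each partner and 2.5 nM antibody, and repeat the checks. Accept a dimmer signal if it is displaceable. Simply moving biotin to the RNA may leave the fault intact.

The evidence for this fault comes from Tat-TAR in one buffer, so keep streptavidin if it passes with your pair.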